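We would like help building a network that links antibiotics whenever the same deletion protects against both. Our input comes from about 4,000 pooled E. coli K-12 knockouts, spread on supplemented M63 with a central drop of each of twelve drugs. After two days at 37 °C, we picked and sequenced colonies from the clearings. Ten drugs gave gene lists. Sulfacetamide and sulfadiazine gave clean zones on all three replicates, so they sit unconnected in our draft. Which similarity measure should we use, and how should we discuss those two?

Mutants that resist a sulfonamide can grow so slowly within the zone that they need about a week to show, whereas 48 hours is generally adequate for other classes. Your two unconnected drugs therefore have missing data. No similarity measure can repair that, and clean replicates do not help because all three were read equally early.

1. Mark both drugs as inconclusive and withhold any claim that they lack shared resistance genes.

2. Replate them at about ten million cells per 10 cm plate. Check coverage as (cells plated / strains) × (selective band area / plate area). A band of about 200 mm² gives dozens of cells per knockout.

3. Set up parent-only plates at the same time, to reveal colonies due to spontaneous mutation or weakening inhibition.

4. Photograph at 48 hours, keep the agar from drying, and score both sets at seven days. This does the most to make your network trustworthy. The week is a working endpoint with no established minimum, so count daily, especially for sulfadiazine, and confirm that the library's excess over the parent has flattened.

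5. Sequence up to about 48 colonies per plate. Accept a gene only if two or more separate colonies carry its deletion. Enzymes that divert folate intermediates are plausible hits.

6. Dilute each candidate 1:500 into the parent and repeat the selection, again for a week. Test four colonies from inside the zone, and treat three or four matches as strong confirmation.

7. Now calculate the overlap for each drug pair. The Jaccard index, shared genes divided by genes in either list, is a reasonable choice. Give the incubation time beside each drug.

If a sulfonamide still yields nothing, describe it as having no resistance detected under these conditions. Even then, a missing link is weak evidence, since the screen can overlook small effects, essential genes and deletions that disrupt their neighbours.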